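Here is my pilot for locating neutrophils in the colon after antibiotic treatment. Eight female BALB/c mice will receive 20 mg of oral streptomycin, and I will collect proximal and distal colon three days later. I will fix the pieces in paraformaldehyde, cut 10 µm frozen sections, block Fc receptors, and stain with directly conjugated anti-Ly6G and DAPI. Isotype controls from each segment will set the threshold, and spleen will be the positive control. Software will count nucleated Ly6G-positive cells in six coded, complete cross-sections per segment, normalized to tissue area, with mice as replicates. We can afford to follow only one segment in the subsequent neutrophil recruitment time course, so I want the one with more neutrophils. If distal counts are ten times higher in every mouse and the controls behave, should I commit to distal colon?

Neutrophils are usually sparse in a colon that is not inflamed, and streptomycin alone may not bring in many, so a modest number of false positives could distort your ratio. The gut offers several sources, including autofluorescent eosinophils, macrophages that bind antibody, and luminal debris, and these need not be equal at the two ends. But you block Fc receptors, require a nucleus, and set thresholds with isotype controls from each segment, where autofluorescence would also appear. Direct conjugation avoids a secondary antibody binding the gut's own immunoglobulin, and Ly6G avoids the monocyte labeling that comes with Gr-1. Those controls support the signal being Ly6G, but they do not identify the cell carrying it. Limited experimental evidence from mouse colon points to something you could not infer from the design: distal colonocytes express Ly6G strongly, even without inflammation, while proximal epithelium has little or none. These cells are nucleated and will be negative with the isotype, so your software would accept them. With true neutrophils so sparse, epithelium could supply most of the distal count and produce a tenfold difference in every mouse.

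Do not commit on that result. Stain adjacent sections for neutrophil elastase, EpCAM and DAPI, classify the epithelium first, and count only elastase-positive, EpCAM-negative cells, confirming ring-shaped or lobed nuclei in a subset. How much epithelial signal you get may depend on your clone and fixation, so also look at the original images for continuous rows of Ly6G-positive cells along the surface or crypts. Choose the segment from the recount, and if both ends are near zero, accept that day three gives you no reason to prefer either.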